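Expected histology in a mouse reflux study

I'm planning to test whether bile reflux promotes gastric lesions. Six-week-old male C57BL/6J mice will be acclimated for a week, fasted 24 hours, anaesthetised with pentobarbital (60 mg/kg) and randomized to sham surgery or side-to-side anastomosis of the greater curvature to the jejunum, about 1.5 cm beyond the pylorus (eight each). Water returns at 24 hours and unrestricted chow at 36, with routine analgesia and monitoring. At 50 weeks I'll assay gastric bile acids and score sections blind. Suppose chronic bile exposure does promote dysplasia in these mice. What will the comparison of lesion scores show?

Surgical reflux models, developed largely in rats, rely on bile-containing intestinal fluid reaching glandular stomach. In a mouse, a site 1.5 cm beyond the pylorus is anatomically duodenum, near the bile duct entry, which raises the question of whether the opening could miss the bile. A side-to-side connection leaves the lumen continuous, however, and contents mix readily over such short distances. Gastric exposure should therefore rise, as the bile acid assay will check. The opening should lie in glandular stomach, avoiding the squamous forestomach.

Mouse bile is also more hydrophilic and less damaging than human bile. That may limit severity, but promotion of dysplasia is assumed here, and 50 weeks provides prolonged exposure against a low spontaneous background.

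Finally, healing at the anastomosis can mimic dysplasia, and adjoining intestine can resemble metaplasia. These effects are local, so scoring matched glandular regions clear of the suture line keeps them from driving the comparison.

The anastomosis group should show higher gastric bile acids and higher lesion scores than the largely normal shams, with inflammation, hyperplastic or metaplastic change, and dysplasia in some animals. Invasive cancer need not appear. This would support promotion of lesions by bile-containing reflux, which also carries pancreatic and intestinal secretions.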